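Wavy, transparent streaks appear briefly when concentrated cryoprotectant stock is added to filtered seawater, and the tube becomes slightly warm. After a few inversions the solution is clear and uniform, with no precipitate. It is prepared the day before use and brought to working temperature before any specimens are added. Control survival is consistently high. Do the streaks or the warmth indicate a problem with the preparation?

No, both are normal. The streaks are schlieren, caused by light bending where liquids of different refractive index meet, and they vanish once mixing is complete. The warmth is heat of mixing, which is especially noticeable with DMSO.

Making the solution a day ahead and bringing it to working temperature means that the heat never reaches your specimens, and your control survival supports carrying on as you are. If you scale up, add the stock gradually to the seawater while stirring, as larger volumes shed heat more slowly.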